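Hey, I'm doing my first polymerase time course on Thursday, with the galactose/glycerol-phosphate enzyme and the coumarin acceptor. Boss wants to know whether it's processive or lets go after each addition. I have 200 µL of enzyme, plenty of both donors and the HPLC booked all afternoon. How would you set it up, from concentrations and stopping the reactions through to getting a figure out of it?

Run a time course with acceptor in large excess over enzyme, so released chains are unlikely to be picked up again straight away. Long products appearing while most acceptor remains indicate processivity, whereas a ladder that gradually lengthens as acceptor disappears indicates release.

Read it on a gel as well as the HPLC. On anion exchange, galactose shortens retention and glycerol-phosphate lengthens it, so chains of five or so repeats can pass for unused acceptor and make a distributive enzyme look processive.

- Start with 100 µL containing 50 µM acceptor, 2 mM of each donor and 50 nM enzyme. Use your established buffer, or 20 mM Tris at pH 7.5 with 10 mM magnesium chloride, at 25 to 30 degrees.
- Before Thursday, try 10, 50 and 250 nM enzyme for ten minutes. Choose whichever consumes about 10 to 20% of the acceptor by gel, checking that short products separate. Include no-acceptor controls, since high enzyme can start untagged chains.
- Start with enzyme and take 10 µL at 0.5, 2, 5, 10, 30 and 60 minutes. Include a no-enzyme sample as zero.
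- Pipette into waiting tubes of 40 µL cold 25 mM EDTA, heat briefly, spin and keep dark. Check that a sample quenched immediately stays unchanged.
- Mix part of each sample 1:1 with 2 M sucrose and run a 25% polyacrylamide gel beside unreacted acceptor. Image the coumarin, then stain with Alcian blue and silver.
- For longer chains, use anion exchange with fluorescence detection and a high-salt finish. Seven 35-minute runs fill the afternoon, so finish the reactions that morning.

For the figure, show the gel beside the traces stacked on one scale. Plot mean product length against acceptor consumed from the gel fluorescence, if the bands are countable. Early samples matter most, since both mechanisms eventually make polymer. If the pattern is ambiguous, repeat with five times more acceptor, as slow initiation can mimic processivity.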